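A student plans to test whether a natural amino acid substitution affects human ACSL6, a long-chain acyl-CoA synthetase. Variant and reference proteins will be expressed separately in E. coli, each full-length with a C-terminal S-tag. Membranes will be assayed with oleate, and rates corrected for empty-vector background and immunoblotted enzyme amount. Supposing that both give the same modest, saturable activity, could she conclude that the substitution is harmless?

Unequal expression is the usual objection, but her rates are already corrected for enzyme amount. The subtler difficulty is that she is testing one alteration on top of another. An attachment that already limits a protein's function can conceal a second defect, or exaggerate it, so sharing the attachment does not guarantee that its effect cancels.

Parasitologists meet this when a Toxoplasma kinase carries a bulky degradation tag. Gliding is impaired from the outset, probably because of the tag's size, and eliminating the kinase lowers it no further. The kinase wrongly seems unnecessary.

Here the reference enzyme could be the compromised control. If its tag makes one step very slow, a substitution that slows another might barely register, and a damaging variant would be passed as harmless.

Masking is only a possibility, but there are grounds to check. A short C-terminal tag can leave ACSL6 measurably active at around one-tenth the rate of an N-terminally tagged form, probably by hindering domain closure, although laboratories have had mixed results.

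She could therefore conclude only that the two fusions are alike. She should rebuild both with N-terminal hexahistidine and a stop immediately after the final native residue, and prepare untagged counterparts. After quantifying every preparation with the same ACSL6 antibody, she should compare Vmax and Km, letting the untagged pair decide any disagreement.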